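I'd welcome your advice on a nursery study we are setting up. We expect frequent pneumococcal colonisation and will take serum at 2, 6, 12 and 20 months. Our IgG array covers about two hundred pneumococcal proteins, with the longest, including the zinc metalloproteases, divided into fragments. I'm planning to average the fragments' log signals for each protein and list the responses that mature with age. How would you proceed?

Draw each fragment's normalised log signal across the four ages before you average. In heavily colonised infants, ZmpB's N-terminal region stays bright while responses to its other fragments mature. The mean can look nearly flat, so your list could omit it, and switching to the maximum would hide the change altogether. Keep your average where fragments move together, as they generally do for other pneumococcal antigens, and list a solitary responder individually. Wherever the brightest line is level and others change, give that region and the remaining fragments separate entries.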